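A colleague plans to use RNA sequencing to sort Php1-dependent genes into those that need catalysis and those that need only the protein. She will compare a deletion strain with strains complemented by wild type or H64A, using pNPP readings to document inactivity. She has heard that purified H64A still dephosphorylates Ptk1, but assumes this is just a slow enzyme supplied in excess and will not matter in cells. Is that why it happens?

The effect is real: H64A is inactive on pNPP, yet removes phosphate from Ptk1 about as fully as wild type in an in vitro endpoint assay. Her explanation is one possibility. A generally slow enzyme could complete the few turnovers required, but it is also possible that activity on Ptk1 depends less on H64, a probable metal ligand. The cause is unsettled, as is whether the mutant works in cells.

Neither explanation makes H64A a safe control. Any gene restored by residual catalysis would land in her list of genes needing only the protein, and the sequencing data would not reveal the mistake.

She should replace it with H27A, H155A or R158A, which are inactive on Ptk1 as well as on artificial substrates. Her documentation should be a blot showing that the replacement leaves phosphotyrosine per unit of Ptk1 at the no-enzyme level while wild type removes it. She should then prepare the libraries from the deletion, the wild-type complement and that replacement strain.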